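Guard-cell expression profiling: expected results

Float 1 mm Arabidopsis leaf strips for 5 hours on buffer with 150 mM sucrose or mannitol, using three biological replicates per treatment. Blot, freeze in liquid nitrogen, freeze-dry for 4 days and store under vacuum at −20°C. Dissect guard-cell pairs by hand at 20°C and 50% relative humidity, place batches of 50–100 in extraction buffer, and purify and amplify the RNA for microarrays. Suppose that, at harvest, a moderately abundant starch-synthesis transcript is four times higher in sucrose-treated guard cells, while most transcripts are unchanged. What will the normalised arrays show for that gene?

Let's start with where this method comes from. Freeze-drying and hand dissection were developed for measuring enzymes and metabolites in tiny pieces of tissue. The method relies on freezing to stop metabolism, on dryness to keep it stopped, and on cells remaining recognisable. Thin leaf strips freeze and dry readily, and thick-walled guard cells keep their shape. What we need to ask is whether dryness protects RNA too.

Drying doesn't destroy RNases, and our tissue will take up moisture on the bench. At 50% relative humidity, though, we would expect roughly a tenth of its weight as water, mostly bound, leaving enzymes very little mobility. RNA generally tolerates hours in that state. Real wetting, such as condensation on cold tissue, would be different, so we warm the container before opening it. Full rehydration then happens in denaturing extraction buffer.

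How much damage would change our answer? Similar, modest fragmentation in both treatments lowers yield but largely cancels in the ratio. To erase a fourfold difference, we would need to lose about three quarters of this transcript, relative to the others, specifically in the sucrose samples. Nothing here makes that likely.

We should also consider that arrays were developed for plentiful RNA, whereas our batches give roughly a nanogram or less. Amplification favours some sequences and their 3′ ends, but we compare the same sequence across treatments, and a moderately abundant transcript should supply enough copies to avoid dropout. Normalisation assumes that most transcripts are unchanged, which holds here.

So we should see the gene clearly higher with sucrose than with mannitol, at around fourfold, or close to 2 on a log2 scale. Ordinary array compression may bring that nearer threefold, but the induction should survive the preparation.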